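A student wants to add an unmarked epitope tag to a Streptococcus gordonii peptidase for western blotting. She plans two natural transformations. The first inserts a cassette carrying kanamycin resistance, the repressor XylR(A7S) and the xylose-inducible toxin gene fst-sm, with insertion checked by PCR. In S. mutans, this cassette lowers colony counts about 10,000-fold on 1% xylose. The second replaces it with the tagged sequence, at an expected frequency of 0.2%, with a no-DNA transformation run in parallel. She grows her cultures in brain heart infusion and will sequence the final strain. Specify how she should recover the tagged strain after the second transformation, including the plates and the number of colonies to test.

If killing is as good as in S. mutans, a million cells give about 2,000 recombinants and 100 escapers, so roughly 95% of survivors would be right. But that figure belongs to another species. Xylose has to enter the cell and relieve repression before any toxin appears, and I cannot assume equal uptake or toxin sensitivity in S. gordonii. Am I still assuming that a close relative will keep at least some of the killing? Nothing given guarantees that. If there were none, only one colony in 500 would carry the tag, and even 100 picks would usually fail. Her no-DNA plates would expose this, but only after both transformations.

Argument cannot tell me whether that extreme applies, but limited experimental evidence indicates that it does. The XylR(A7S) cassette gives essentially no selection in S. gordonii. Changing that one residue to give XylR(A7T) yields roughly 1,000-fold selection, even though the two are indistinguishable in S. mutans. Different repressor stringency is only a suspected cause, and the figure is a starting estimate for her strain.

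So she should use XylR(A7T) for the first insertion and verify the allele by sequencing. She should then plate dilutions of several intermediates with and without 1% xylose, proceeding with one that grows normally uninduced and loses at least 1,000-fold in count. Equal counts would call for another variant or marker.

After the second transformation and a few hours without antibiotic, she should spread dilutions on brain heart infusion agar with 1% xylose and no kanamycin. At that selection strength, recombinants outnumber escapers about two to one. Eight colonies, checked for kanamycin sensitivity and by PCR, should supply a strain to sequence.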